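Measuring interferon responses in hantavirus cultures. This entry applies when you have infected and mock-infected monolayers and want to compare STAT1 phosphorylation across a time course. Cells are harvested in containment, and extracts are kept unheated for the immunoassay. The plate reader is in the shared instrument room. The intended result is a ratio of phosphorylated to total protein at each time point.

1. Trial 0.5% NP-40 for 30 minutes. Although harsher, unheated 1% SDS can leave these cells infectious.
2. Test the complete buffer at maximum infected-cell load and minimum volume, because killing free virus does not predict success on cells.
3. Dilute and ultrafilter twice, including saline-treated and virus-spiked controls, since processing losses or leftover detergent could hide survivors.
4. Culture for at least 7–9 days, then immunostain a plaque assay of the supernatant, because infection is barely visible.
5. Move extracts only after all treated replicates are negative and biosafety staff agree, as evidence for NP-40 is thin.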